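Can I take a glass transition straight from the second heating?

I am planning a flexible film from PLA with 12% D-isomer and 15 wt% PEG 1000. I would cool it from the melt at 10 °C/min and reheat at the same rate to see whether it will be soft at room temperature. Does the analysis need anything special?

No, the standard analysis works. Extra care is needed when calculating crystallinity for low-D-isomer PLA with this much PEG. That blend cools to α while its traces suggest α′, so the wrong enthalpy overstates crystallinity by nearly a third unless the form is checked by diffraction.

Your grade has 12% D-isomer, which keeps the PLA amorphous during this cycle. There is no PLA crystal form to identify. Cool well below the transition, extend the baselines on both sides of the heating step, and report its half-height temperature.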